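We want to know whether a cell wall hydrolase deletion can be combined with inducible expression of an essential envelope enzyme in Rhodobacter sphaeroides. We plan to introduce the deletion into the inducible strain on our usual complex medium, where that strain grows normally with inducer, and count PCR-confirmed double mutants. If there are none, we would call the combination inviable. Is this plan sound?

Not yet, as you can see by working out what produces a confirmed colony. Let N be the number of cells treated, f the fraction acquiring the change, and s their chance of surviving construction and forming a colony on that medium. Then:

Expected correct colonies = N × f × s.

Growth of an established strain measures neither f nor s, since it involves only descendants of cells that got through construction. A neutral control checks that the procedure supplies recombinants. Even with that control, zero mutants suggests only that s is small on the medium tested.

Recovery can depend on medium. Caulobacter strains with engineered expression of the envelope enzyme OpgH can be missed in complex PYE yet obtained in minimal M2G, and then grow in PYE. The reason is unknown, and in Rhodobacter this is only a possibility to guard against.

Therefore split your construction and a neutral control between the usual medium and a second one, matching inducer and selection, and genotype about 24 colonies per medium. If the control fails, repair the procedure. If only the control succeeds, check complementation and toxicity. If the second medium reproducibly improves recovery, build there.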